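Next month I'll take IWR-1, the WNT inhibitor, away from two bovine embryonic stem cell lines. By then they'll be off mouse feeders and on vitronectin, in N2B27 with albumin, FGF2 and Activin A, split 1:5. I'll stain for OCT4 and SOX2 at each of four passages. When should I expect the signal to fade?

Your cells will be in quieter surroundings by then, and a vulnerability shows only when something presses on it. Steroid-weakened zebrafish muscle can look sound until the larvae are warmed into swimming, probably because resting barely strains it.

The strain on your cells would be WNT, probably from the feeders you're removing, so you could mistake an absent threat for resistance.

The signal may not fade at all. Withdrawal causes marker loss on feeders, but in your medium both can survive four passages. Others have had mixed results, so confirm it yourself. Beside the withdrawal and control wells, run the WNT activator CHIR99021 at 3 µM, alone and with 2.5 µM IWR-1. By passage four or five, the first should lose staining and the second keep it. If withdrawal alone dims it, retain IWR-1.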